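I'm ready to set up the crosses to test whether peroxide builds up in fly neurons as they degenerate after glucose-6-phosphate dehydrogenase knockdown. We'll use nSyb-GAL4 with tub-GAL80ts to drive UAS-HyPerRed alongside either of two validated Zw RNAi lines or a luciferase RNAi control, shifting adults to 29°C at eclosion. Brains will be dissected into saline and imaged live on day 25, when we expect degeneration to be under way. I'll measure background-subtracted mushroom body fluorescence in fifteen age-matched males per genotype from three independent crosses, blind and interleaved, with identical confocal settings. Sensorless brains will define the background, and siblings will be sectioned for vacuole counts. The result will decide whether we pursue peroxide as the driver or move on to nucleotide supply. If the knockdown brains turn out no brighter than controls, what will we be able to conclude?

HyPerRed gives you a single intensity, which depends on how much sensor is present, how oxidised it is and the pH around it. By day 25, your knockdown could have changed all three. Lost neurons and vacuoles reduce the amount of sensor in the mushroom body, sick neurons may make less of it, and acidification dims it. A real rise in peroxide could therefore leave those brains no brighter than controls.

Several other explanations are well covered. Two validated RNAi lines make failed knockdown unlikely, the luciferase hairpin balances the demand on GAL4, and blind, interleaved imaging protects against drift and selection. Lower NADPH could slow reduction of the sensor, but that should make it brighter, so it would complicate a positive result rather than explain a negative one. However, sensorless brains only correct for background, and vacuole counts in siblings cannot tell you how much working sensor remains in the brain being imaged. Identical confocal settings do not help with that either.

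Timing leaves a separate gap. If peroxide drives the damage, it should rise before neurons die. Once degeneration is under way, the cells with the most peroxide may already be gone, leaving you to measure the least affected survivors. I can't say how large these effects will be, but both arise from the degeneration itself and could hide the signal in both RNAi lines. I am therefore quite sure that a flat result from the present design would be too ambiguous to justify dropping peroxide, and it would provide no direct support for nucleotide supply.

Set up the crosses, with two changes to the imaging. After each baseline image, take the same brain to full reduction with DTT and, after washing, to full oxidation with peroxide, then express its baseline within that range. This removes the dependence on sensor amount and lessens the pH problem, provided pH stays steady during calibration. Also image a cohort before you expect vacuoles, perhaps around day 10. If the sensor responds well but is no more oxidised in either line at either age, a sustained rise in cytosolic peroxide in those neurons becomes unlikely, and I would then move on to nucleotide supply.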